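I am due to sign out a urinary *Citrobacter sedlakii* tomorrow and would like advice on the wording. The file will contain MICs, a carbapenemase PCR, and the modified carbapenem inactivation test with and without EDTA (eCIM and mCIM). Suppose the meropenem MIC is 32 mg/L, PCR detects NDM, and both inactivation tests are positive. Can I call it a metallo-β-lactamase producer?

Yes. A positive eCIM needs further investigation when no metallo-β-lactamase gene has been found, since meropenem-susceptible *C. sedlakii* with extra gene copies for the serine enzyme SED-1 can be positive in both tests without a known carbapenemase. In your scenario, however, NDM is detected and the isolate is meropenem resistant. The gene, the MIC and the EDTA response all agree, so additional inhibitor testing is unnecessary. Check your routine controls, report an NDM metallo-β-lactamase producer, and notify infection control as you normally would.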